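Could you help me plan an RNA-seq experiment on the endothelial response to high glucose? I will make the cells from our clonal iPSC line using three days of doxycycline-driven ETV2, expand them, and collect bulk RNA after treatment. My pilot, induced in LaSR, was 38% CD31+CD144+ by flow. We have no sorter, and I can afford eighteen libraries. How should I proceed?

The usual approach is to keep the familiar differentiation medium, but your libraries would then largely describe unconverted cells. Fix induction before allocating them. Plate 100,000–300,000 cells/cm², and next day give the nearly confluent layer unsupplemented DMEM/F12 plus 1 µg/mL doxycycline for three days. Exclude insulin, which LaSR contains and which reduces purity. Tolerate the drop in numbers and expand before glucose treatment. Because reports conflict, compare both media by flow first, aiming for over 90% double-positive cells. Then sequence treated and control samples from independent inductions.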